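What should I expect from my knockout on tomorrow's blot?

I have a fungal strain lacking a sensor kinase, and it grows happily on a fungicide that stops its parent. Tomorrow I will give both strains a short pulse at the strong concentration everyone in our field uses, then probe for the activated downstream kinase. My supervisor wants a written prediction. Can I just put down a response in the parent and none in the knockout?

First divide your concentration by the parent's IC90, the dose that cuts its growth by 90%. Your prediction should depend on that ratio. Resistance only tells you that the knockout keeps growing, and surplus drug may still reach the kinase by another route.

If your compound behaves like fludioxonil, predict a flat knockout at ratios of about 1 to 10, and a real but weaker response near 100. Those boundaries are thinly established and may move with strain, culture age, medium and timing.

To find yours, give both strains vehicle and roughly 1, 10 and 100 times the IC90. Decide whether the sensor is required from the lowest doses that clearly activate the parent, and state that range in your conclusion. The strong dose alone could make an important sensor look optional.

Collect RNA for target transcripts as well. Compare the knockout with both its own vehicle sample and the untreated parent, as its resting signal may differ. Include another stimulus, such as osmotic shock, to show that a silent knockout can still respond.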